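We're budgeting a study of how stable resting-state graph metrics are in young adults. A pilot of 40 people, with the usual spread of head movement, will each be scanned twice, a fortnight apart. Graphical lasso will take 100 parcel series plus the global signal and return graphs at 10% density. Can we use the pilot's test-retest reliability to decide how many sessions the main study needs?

Only once you know what is being repeated, and your estimate relies on a sparse estimator to cancel a contaminant supplied as one of its inputs. Estimators of that kind discard weak links by design, and may discard the very links through which the contaminant would be cancelled.

That explanation is unproven, but the practical outcome is that appending the global signal does essentially nothing to the motion dependence of graph metrics. People who move a lot at one visit tend to do so at the next, so reproducible movement could pass for reproducible brain organisation, and you might book too few sessions.

Settle the preprocessing before the budget. Graphical lasso by itself tracks motion at around 5–25% density, which includes your 10%, and becomes fairly insensitive only in denser graphs. What reduces the dependence is regressing the global signal out of each parcel before fitting. Drop the extra series, do that regression after your usual denoising, and retune each scan's penalty to 10%. Calculate reliability with and without the regression, alongside each metric's correlation with mean framewise displacement, and base the session count on the version you will actually analyse.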